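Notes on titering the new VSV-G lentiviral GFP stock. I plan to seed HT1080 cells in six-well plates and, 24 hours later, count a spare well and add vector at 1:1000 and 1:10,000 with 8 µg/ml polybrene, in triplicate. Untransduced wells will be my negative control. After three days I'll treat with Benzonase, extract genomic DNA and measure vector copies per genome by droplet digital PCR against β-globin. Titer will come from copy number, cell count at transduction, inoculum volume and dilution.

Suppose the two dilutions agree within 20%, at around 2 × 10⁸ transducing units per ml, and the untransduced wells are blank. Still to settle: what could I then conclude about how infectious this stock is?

Your two dilutions share the same cells, polybrene, medium depth and exposure, so their agreement shows that the assay responds proportionally. Any efficiency factor common to both stays hidden.

The largest such factor is the cell line. A vector is counted only after it reaches a cell, enters and reverse transcribes, and those steps depend on the recipient as well as the stock. VSV-G gives broad tropism, but receptor abundance, restriction factors and nucleotide supply still vary. HT1080 cells are very permissive, and polybrene helps further. A twofold difference would already matter for dosing, while several-fold differences between lines are quite plausible, and resting primary cells can be lower by orders of magnitude. Normalising to β-globin corrects for DNA input but does nothing about this. The effect might largely cancel when ranking similar stocks side by side, but it won't when you transfer the number to another cell type.

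Plasmid carryover and unintegrated vector DNA would also scale with dilution and be absent from untransduced wells. Dilution, Benzonase and three days of division should make plasmid a minor contributor. Unintegrated forms may modestly inflate the count, but probably much less than changing the cells would shift it.

You could conclude that the stock delivers about 2 × 10⁸ transducing units per ml on HT1080 cells with 8 µg/ml polybrene, measured as vector DNA at three days. That is a good working titer, but it isn't an absolute count of infectious particles, and the same stock will probably titer lower on less permissive cells. Report it with those conditions, and titrate on your intended target cells, ideally reading GFP too, before choosing a dose. To judge infectivity per particle, also measure p24 or vector RNA and run a reference stock alongside.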